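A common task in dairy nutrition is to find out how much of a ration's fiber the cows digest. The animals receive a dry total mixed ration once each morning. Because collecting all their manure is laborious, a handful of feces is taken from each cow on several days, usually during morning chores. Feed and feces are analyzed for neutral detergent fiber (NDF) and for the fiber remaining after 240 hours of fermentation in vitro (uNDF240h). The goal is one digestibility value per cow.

The hour of collection affects the answer. Fecal uNDF240h cycles daily, proportionally more than fecal NDF, and calculated digestibility follows it. Both tend to be lowest 0–4 hours after feeding and near their peak at about 12 hours. Sampling during morning chores therefore understates digestibility, and adding cows or days only repeats the error.

Collect instead about 8 hours after feed delivery on three days. Alternatively, collect at 12 and 24 hours, the latter at the next delivery, and average the pair so that peak and trough roughly offset each other. Using dry matter concentrations, calculate:

NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

Poor timing may shift the result by roughly one to three percentage points, an allowance too uncertain to use as a correction.

The supporting evidence is limited and has not been verified against total fecal collection. With silage, evening or repeated feeding, bunk competition, or early lactation, first sample every 2–3 hours around the clock and choose times from that curve.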